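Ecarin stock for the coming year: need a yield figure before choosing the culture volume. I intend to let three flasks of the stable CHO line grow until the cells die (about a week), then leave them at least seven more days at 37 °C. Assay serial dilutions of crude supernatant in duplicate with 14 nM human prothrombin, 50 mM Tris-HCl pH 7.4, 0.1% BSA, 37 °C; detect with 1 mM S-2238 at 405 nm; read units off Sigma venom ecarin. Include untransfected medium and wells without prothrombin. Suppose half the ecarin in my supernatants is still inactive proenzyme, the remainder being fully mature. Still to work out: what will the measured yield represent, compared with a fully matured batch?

Your assay counts ecarin that can cleave prothrombin, so the first question is whether the proenzyme stays silent during the measurement. To erase a twofold gap, most of it would have to mature in the well. Material that remains latent after a week at 37 °C with proteases from dead cells is unlikely to do that in a short, diluted assay, and the thrombin generated is a selective protease with no evident reason to activate it efficiently.

The venom standard, substrate and pH could affect the absolute units assigned to recombinant enzyme. However, S-2238 reports the same prothrombin activation products in samples and standards, and any recombinant-versus-venom factor applies equally to a partly and a fully matured batch. It cancels in your comparison. Just use dilutions that parallel the standard, before the 14 nM prothrombin is appreciably depleted. Your blanks cover background cleavage.

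The measured yield will represent the mature enzyme, so expect about half the activity of the same batch fully matured without losses. Report it as venom-equivalent units per mL and size the culture on that measured figure. Count on the extra twofold only if an aliquot actually gains it on further maturation.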